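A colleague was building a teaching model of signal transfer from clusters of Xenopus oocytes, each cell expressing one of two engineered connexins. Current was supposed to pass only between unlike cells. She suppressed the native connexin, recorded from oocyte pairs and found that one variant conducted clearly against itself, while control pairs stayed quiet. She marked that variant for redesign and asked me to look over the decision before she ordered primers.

Her decision is sound. Oocyte self-coupling can mislead when a connexin is destined for mammalian tissue, because the coupling may be undetectable in that host. In such projects, mammalian recordings should settle its fate. Her finished model, however, is made of oocytes, so she has already measured the protein in the cells where it must work. The unwanted current would join like cells in her clusters, whatever a mammalian assay showed. She should order the primers and test the revised variant in oocytes, against both itself and its partner.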